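Probe-based single-cell assays are meant to measure each gene's RNA by adding up counts from several probes. Yet one probe may supply nearly everything, possibly because of differences in binding or target accessibility. A gene with fewer working probes then reads low even when well expressed.

PCR ratio tests are meant to count gene copies. A variant beneath a primer can silence one copy, so that each rerun returns the same undercount. Both methods have shortfalls tied to particular sequences, which repetition leaves in place.

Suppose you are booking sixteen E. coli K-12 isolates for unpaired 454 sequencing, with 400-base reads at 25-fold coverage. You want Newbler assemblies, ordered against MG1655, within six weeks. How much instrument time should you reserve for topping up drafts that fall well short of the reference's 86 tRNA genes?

Your schedule treats a low count as too little sampling, but sampling again cannot supply what a method systematically drops. Here assembly takes the place of the probe or primer, by a different mechanism: repeats longer than a read interrupt contigs. Every draft would trigger a top-up, and every top-up would disappoint.

Reserve no time on that basis. Expect about 46 tRNA genes at either 25-fold or 50-fold coverage. Tandem arrays that break contigs tend to be lost outright, without even one copy of each gene, and so are most tRNAs in rRNA operons.

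We suggest judging depth by contig number instead. With this pipeline, roughly 110–150 is typical of adequate coverage, while nearly twice that suggests too few reads. Send us tRNA counts outside a provisional 39–53 for alignment to the reference before rebooking. If you need the full set, book reads that span the repeats.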